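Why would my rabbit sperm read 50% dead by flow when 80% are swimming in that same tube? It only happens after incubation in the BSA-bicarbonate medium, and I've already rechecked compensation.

My best bet is that your live sperm are agglutinating and being gated out. BSA and bicarbonate promote head-to-head sticking of motile cells, while dead ones tend to stay single. If 60 of every 80 live sperm clump, the remaining singlets read 50% dead.

Look at a drop of the stained sample under fluorescence just before acquisition. What you see should separate the causes, listed here with the likeliest first:

1. Motile clumps with dead singles indicate agglutination. Filtering removes the live clumps, and widening the gate still counts each as one event, so disperse them as described below.

2. Swimmers taking up the dead stain indicate a dye problem. Capacitation can increase permeability, particularly to YO-PRO-1, giving a dim population that crosses your gate. Try 100 nM SYBR-14 with 5 to 12 µM PI for 10 minutes at 37°C, and set the dead gate using heat-killed sperm in the same medium.

3. Single swimmers that exclude the dye suggest you are counting other particles. Rabbit seminal granules and medium precipitates can overlap sperm on scatter. Run stained, incubated medium alone, and count only DNA-positive events.

4. If the slide and blank both look fine, capacitated sperm may be dying during acquisition. Skip vortexing, use a low flow rate and run promptly. Keep tubes warm and capped, since bicarbonate medium turns alkaline in air.

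Before repeating anything, reopen your files without the scatter and singlet gates. A new population of large, wide-pulse, mostly live events would support clumping.

Dispersing clumps damages live membranes, so stain and fix first, in the dark at room temperature. Dilute about twentyfold to 1 million/mL in 1 mL of protein-free Dulbecco's PBS, add 1 µL of fixable red viability dye for 30 minutes, and fix in 2% paraformaldehyde. Wash in calcium- and magnesium-free PBS with 2 mg/mL BSA, treat with 200 µL of 1% Triton X-100 for 10 minutes, and wash again. Resuspend in 133 µL of Accumax for 10 minutes, add another 200 µL and acquire. This is a stallion protocol, so check in rabbit that clumps disappear, killed controls read dead and viability comes close to or above total motility.

If the clumps won't disperse, score 200 stained sperm by microscopy, including those in small clumps, and report agglutination separately. Mix before sampling for either method, because dead sperm settle and a drop from the top flatters motility.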